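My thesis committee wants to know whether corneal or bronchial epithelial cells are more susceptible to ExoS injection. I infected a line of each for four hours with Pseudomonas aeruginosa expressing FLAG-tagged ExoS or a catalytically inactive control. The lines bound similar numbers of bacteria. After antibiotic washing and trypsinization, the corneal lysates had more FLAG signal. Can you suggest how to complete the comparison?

A trypsin-resistant ExoS band includes protein from internalized bacteria as well as protein injected from the surface. Your corneal cells could bind the same number yet take up several times more, which plating total associated bacteria would miss.

Make locating the bacteria your priority. Reproduce the infection conditions on chamber slides, with an extra sample before rounding begins. Label with anti-Pseudomonas antibody in red, fix, permeabilize, and relabel in green. Record green-only bacteria as internal and double-labeled bacteria as external for roughly 150 cells per condition across independent experiments. Do this for both strains, because ExoS activity itself changes uptake.

For each strain, divide corneal by bronchial values for FLAG signal and for each count per cell. Plot signal against internal counts too. Then blot for RalA, since a stronger FLAG band with a weaker RalA shift in the active-ExoS samples suggests that some effector is not reaching targets.

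If signal rises with uptake, tell your committee that greater cell-associated ExoS accompanies greater internalization, although an additional injection difference remains possible. Comparable or negligible uptake leaves your injection hypothesis reasonable.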